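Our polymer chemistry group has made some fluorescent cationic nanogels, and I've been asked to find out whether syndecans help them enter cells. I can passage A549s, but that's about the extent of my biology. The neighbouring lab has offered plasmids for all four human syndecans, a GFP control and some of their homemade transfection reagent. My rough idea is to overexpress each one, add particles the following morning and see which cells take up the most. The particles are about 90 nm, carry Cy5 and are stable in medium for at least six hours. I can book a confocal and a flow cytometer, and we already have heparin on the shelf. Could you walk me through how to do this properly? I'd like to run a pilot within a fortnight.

Your plan works, but ask whether the homemade reagent is polyethylenimine (PEI). PEI drives internalisation of heparan sulfate proteoglycans, including syndecans, so it could lower control uptake and exaggerate a construct's benefit, even at equal doses. If so, I'd use Lipofectamine.

Use flow cytometry to quantify uptake and confocal to confirm particles are inside. First check that the plasmids' tags won't overlap with Cy5.

- In week one, practise with GFP. Seed about 60,000 cells per well in 24-well plates and transfect next day with 0.5 µg DNA, using your reagent's recipe. Titrate the particles to find a nontoxic, nonsaturating dose. Lipids can bind proteoglycans too, so check that GFP and untransfected cells match in uptake and, ideally, heparan sulfate staining (10E4 antibody, detaching without trypsin). If they don't, try electroporation.
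- In week two, transfect each syndecan or empty vector in triplicate. If they're untagged, include one part GFP plasmid in five to mark transfected cells.
- After 24 hours, add particles for two hours, keeping serum constant.
- Wash three times with cold PBS containing 100 µg/ml heparin to strip surface particles, trypsinise, and add DAPI to exclude dead cells.
- Compare median Cy5 in live, single, GFP-positive cells against the GFP control. A real gain should also exceed untransfected cells given particles. Include untreated and single-colour samples for setup.
- Run one set at 4°C to estimate residual surface binding, and another with heparin present during uptake as a competitor.

Heparin competition supports charge-dependent binding but doesn't prove syndecan involvement. A549s also make their own syndecans, so overexpression may add little. Follow up with heparinase, which removes the heparan sulfate chains that probably bind your particles, and siRNA knockdown. Before ranking the four, check surface expression with antibodies and repeat on three separate days.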